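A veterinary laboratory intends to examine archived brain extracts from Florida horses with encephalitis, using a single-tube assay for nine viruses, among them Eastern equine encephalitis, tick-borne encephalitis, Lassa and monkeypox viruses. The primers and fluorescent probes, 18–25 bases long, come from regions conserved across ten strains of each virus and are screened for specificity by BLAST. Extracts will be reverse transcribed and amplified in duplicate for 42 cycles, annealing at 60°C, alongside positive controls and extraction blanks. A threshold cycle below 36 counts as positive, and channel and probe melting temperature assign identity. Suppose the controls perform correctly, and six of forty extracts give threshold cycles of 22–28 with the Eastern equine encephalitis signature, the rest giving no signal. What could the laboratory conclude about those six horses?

Threshold cycles of 22–28 lie eight to fourteen cycles inside the cutoff, indicating substantial template, and the clean extraction blanks argue against contamination.

Could a related virus have produced the signature? The plausible Florida candidates are other alphaviruses, such as Highlands J and Everglades viruses, since West Nile virus belongs to a different family. To be misidentified, a relative would have to bind both primers at 60°C and also bind the probe with the expected melting temperature. These alphaviruses differ from Eastern equine encephalitis virus at roughly a quarter or more of their bases, so oligonucleotides screened for specificity should carry several mismatches each. Strong amplification with the correct signature is therefore very unlikely. The finding also fits the setting, because Eastern equine encephalitis is endemic in Florida and the virus replicates in horse brain.

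The laboratory can conclude that all six horses had Eastern equine encephalitis virus RNA in their brains and, given their illness, diagnose Eastern equine encephalitis.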